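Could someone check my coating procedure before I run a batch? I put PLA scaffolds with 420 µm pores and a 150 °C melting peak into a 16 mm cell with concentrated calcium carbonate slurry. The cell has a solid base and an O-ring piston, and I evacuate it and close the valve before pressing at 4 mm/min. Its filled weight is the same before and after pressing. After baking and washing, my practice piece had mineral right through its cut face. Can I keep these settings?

Yes, you can keep them. Slow pressing becomes a concern when concentrated slurry sits in a mould that lets water out. It probably thickens before reaching the interior, and the remedy is to press at about 100–200 mm/min all the way to the target force. That advice has only preliminary support and need not apply to sealed equipment. Your cell is closed and loses no weight, so water is not draining away, and your cut face shows that the slurry gets in.

Run the batch in the usual way.

1. Weigh each dry scaffold and measure its pores, so that you have a baseline.
2. Compress a spare and confirm that your peak force is below yield. Your bore area is about 201 mm², so each 1000 N gives a nominal pressure of about 5 MPa.
3. Stir the slurry, cover the scaffold, and evacuate and close the cell as before. Press at 4 mm/min to your usual force, then stop.
4. Release the load and open the cell before baking, so that steam can escape. Keep the mineral packed around the scaffold, because it holds up the softening struts.
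5. Heat slightly above the melting peak. For your PLA, 155 °C for 45 minutes is suitable, and longer heating narrows the pores.
6. Let the pieces cool, sonicate them in water for 30 minutes to remove loose grains, and dry them to constant weight.
7. Calculate the coating fraction by dividing mass gained by final mass. Estimate thickness as half the decrease in pore width.
8. Section a piece from the batch and threshold electron micrographs of its centre and edge to estimate coverage.

Inspect the O-ring as part of normal cleaning. Nothing you describe gives you a reason to change the piston speed.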